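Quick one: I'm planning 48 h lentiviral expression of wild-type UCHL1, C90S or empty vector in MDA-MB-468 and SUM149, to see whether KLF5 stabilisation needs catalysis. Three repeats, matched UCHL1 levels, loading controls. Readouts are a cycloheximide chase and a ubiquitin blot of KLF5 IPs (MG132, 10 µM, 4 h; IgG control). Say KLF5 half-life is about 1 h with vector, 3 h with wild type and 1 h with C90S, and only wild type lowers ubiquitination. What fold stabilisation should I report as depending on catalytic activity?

The treatments deserve a look first, because both disturb the ubiquitin pool. Cycloheximide stops ubiquitin synthesis, MG132 traps ubiquitin in conjugates, and UCHL1 binds and stabilises the free monomer, so extra UCHL1 could alter turnover without cleaving anything. To explain your result, though, that would have to slow KLF5 loss threefold with wild type and not at all with C90S. The mutant retains ubiquitin binding, is expressed at the same level and behaves like vector, so this is unlikely. Virus, any polybrene and the drug solvent are likewise shared across the arms.

Lysis is the step that could treat the arms differently. It releases active UCHL1, which might trim ubiquitin from KLF5 during the IP, and MG132 won't reliably prevent that. UCHL1 is poor at cleaving large conjugates, so I'd expect little loss, and hot SDS lysis followed by dilution into buffer containing N-ethylmaleimide removes the concern. It also strips off ubiquitinated binding partners, which the IgG control wouldn't reveal. Neither artefact could produce the longer half-life, since the chase independently measures total KLF5.

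I'd report about threefold stabilisation, from 1 h to 3 h, with all of the detectable effect depending on catalytic activity. Wild type over vector is 3, C90S over vector is 1, and wild type over C90S, the comparison that isolates catalysis, is therefore 3. That corresponds to the degradation rate constant falling by two thirds, from about 0.69 to 0.23 per hour. Give the ratio for each cell line, and describe it as requiring UCHL1's catalytic cysteine and being accompanied by reduced KLF5 ubiquitination. Whether UCHL1 cleaves ubiquitin directly from KLF5 is a separate question that doesn't affect this number.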